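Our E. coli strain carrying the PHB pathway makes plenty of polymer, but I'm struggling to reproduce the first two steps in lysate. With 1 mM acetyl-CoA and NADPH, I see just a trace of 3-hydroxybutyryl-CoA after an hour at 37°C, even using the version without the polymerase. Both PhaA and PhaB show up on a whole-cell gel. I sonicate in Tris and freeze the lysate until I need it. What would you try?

I'd try fresh lysate with NADPH regeneration first. The PhaA condensation is very unfavorable and inhibited by free CoA, so it only runs while PhaB pulls hard. Crude lysate undermines that by oxidizing NADPH and releasing CoA from acetyl-CoA.

Sonicate on ice in 100 mM Tris at pH 7.8 with 10% glycerol and 1 mM DTT, then spin and desalt. Use about 1 mg/mL protein, 2 mM acetyl-CoA, 1 mM NADPH, 10 mM glucose 6-phosphate and 2 U/mL of its dehydrogenase. Adding 10 mM acetyl phosphate and phosphotransacetylase recycles the inhibitory CoA into substrate. Acid-quench samples at 2, 5, 15 and 60 minutes, because host thioesterases such as TesB may be destroying your product within the hour. If it rises and falls, stop early or use a tesB deletion strain. If it stays at a trace, check the same samples for free 3-hydroxybutyrate by GC-MS or an enzymatic assay, since fast hydrolysis can keep the thioester from ever accumulating. A rise over time that needs acetyl-CoA means both enzymes work, and the deletion strain is worth trying.

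The other possibility is an inactive or insoluble enzyme, which a whole-cell gel won't reveal. Compare fresh and frozen lysate using 50 µM acetoacetyl-CoA, alongside an empty-vector control. Follow PhaB at 340 nm with 0.2 mM NADPH, and PhaA by CoA-dependent loss at 304 nm with magnesium at pH 8. If only the frozen lysate fails, snap-freeze single-use aliquots with glycerol. If both fail, run supernatant and pellet on a gel, and express at 25°C if the protein is in the pellet.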